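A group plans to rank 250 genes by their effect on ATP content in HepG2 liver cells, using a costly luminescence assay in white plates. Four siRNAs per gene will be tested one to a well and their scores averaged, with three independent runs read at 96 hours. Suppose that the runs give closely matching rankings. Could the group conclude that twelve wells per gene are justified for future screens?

The proposed evidence is a design's agreement with itself. Any bias belonging to a reagent returns whenever that reagent is reused, so consistency establishes neither accuracy nor the need for the expense. Reagents whose results will be averaged may do as well mixed, probably because mixing dilutes their separate faults and retains their common effect.

In this case, each siRNA silences the same unintended transcripts in every run. Matching rankings would suggest that the third run adds little, and say nothing for separate wells. The group could end up routinely spending 3,000 wells where 500 would serve.

Pools of four can score genes at least as reproducibly as the mean of their members in HeLa cells. Other work favours singles, so for HepG2 this remains a possibility to test. Assay a subset pooled and unpooled, with equal replication, and correlate both with the mean of independent siRNAs from another manufacturer. Without a clear lead for singles, future screens should use equal pools at the usual single-siRNA total, such as 20 nM, run twice, with further wells devoted to untried sequences.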